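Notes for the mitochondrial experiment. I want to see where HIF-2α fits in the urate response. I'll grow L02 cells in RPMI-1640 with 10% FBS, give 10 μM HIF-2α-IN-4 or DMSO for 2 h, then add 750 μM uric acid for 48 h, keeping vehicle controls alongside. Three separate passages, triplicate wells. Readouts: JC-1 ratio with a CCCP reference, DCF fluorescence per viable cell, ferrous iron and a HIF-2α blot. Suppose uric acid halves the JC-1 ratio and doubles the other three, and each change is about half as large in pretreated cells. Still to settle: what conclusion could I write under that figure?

Let's start with what else the inhibitor touches. HIF-2α-IN-4 suppresses HIF-2α translation by promoting IRP1 binding to the iron-responsive element in its mRNA, so a weaker band makes sense. But IRP1 also governs iron handling, so could we be getting protection that bypasses HIF-2α? Broader IRP1 activation should raise transferrin receptor and lower ferritin and ferroportin, pushing ferrous iron up. We see it fall, so the most obvious side effect runs the wrong way.

Could the compound or its solvent simply distort the dyes? DMSO can scavenge radicals, but we have matched it. An optical artefact would need to lower DCF, raise the JC-1 ratio and lower the iron signal by similar proportions, while the blot happened to follow. Real protection is likelier, and inhibitor-only wells would reveal any baseline shift.

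We can write: "Uric acid increased HIF-2α, ferrous iron and oxidant signal and lowered mitochondrial membrane potential in L02 cells. HIF-2α-IN-4 attenuated each change by about half, consistent with HIF-2α contributing to the response." Since HIF-2α was only partly suppressed, we can't call the remainder HIF-2α-independent. Claiming that it is required, or strictly upstream of iron, would take a knockdown.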